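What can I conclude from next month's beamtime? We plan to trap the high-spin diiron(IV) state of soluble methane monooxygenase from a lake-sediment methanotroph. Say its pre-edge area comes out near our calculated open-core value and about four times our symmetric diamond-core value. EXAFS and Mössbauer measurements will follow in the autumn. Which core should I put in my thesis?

Neither yet. For this enzyme, a computed asymmetric closed core with terminal hydroxide also gives about four times the symmetric area. It takes other data to exclude that model, so your match would not establish opening.

Add asymmetric closed candidates, including that one, to your protein calculations. Calibrate all areas identically and allow at least 10% error. In the autumn, compare Fe–Fe distances with EXAFS, and simulate Mössbauer spectra using both calculated isomer shifts and your measured quadrupole splitting. Present the core that best fits all three measurements as your favored assignment.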